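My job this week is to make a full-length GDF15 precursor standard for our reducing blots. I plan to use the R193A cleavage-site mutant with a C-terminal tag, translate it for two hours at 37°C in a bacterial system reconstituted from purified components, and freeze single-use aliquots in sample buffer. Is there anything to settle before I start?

I'm counting on one substitution to keep a protein whole, and that gives me pause. Knocking out the main route to a product often leaves a lesser one working. With this very mutant, SW480 cells give precursor, but Caco-2 cells also give mature-sized protein, possibly through a second convertase motif at residues 209–212. In a new cell line, I'd scan for backup sites and check the medium before calling it uncleavable, or I could mistake a mixture for pure precursor.

But a backup site does nothing without an enzyme to cut it. The escape depends on a host's proteases, and my reaction has no host. It is assembled from purified translation machinery, with no convertases or secretory pathway. I'll run the two-hour reaction, add sample buffer and freeze the aliquots as planned.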